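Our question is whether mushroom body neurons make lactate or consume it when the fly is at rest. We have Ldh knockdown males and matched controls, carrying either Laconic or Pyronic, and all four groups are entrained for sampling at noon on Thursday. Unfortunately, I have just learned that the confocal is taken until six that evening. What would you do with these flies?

Most people would rebook for live imaging, assuming that fixative destroys the readout. However, both sensors retain relative steady-state differences. Dissect promptly in PBS at noon, fix all groups for 45 minutes in ice-cold 4% paraformaldehyde, rinse, mount and image that evening. Measure YFP/CFP per lobe. Higher Laconic and lower Pyronic ratios in knockdown γ lobes mean less lactate and more pyruvate, suggesting that these neurons normally make lactate. Validation is sparse, so include brains pretreated with 40 mM lactate, which should show lower Laconic ratios than PBS-treated brains.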